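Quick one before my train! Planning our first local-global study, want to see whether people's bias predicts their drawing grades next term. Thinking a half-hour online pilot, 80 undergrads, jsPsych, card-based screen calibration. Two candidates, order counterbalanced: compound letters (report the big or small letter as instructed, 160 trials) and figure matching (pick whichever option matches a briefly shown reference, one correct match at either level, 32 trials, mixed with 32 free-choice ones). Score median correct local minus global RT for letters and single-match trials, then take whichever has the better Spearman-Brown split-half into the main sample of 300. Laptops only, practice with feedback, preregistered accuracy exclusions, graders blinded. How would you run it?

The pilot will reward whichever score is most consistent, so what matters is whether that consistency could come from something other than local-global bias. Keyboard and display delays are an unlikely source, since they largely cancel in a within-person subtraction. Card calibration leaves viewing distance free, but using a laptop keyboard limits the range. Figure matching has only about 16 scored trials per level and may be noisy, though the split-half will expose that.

What else would both halves of a session share? Alertness, a strategy picked up during practice, or a temporary focus on one level could each shift the difference score for the whole half hour. Split-half reliability counts all of that as true variation between people. Yet the grades arrive next term, so the useful part of the score is the part that lasts.

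This would not affect the choice if both tasks were equally stable, but nothing guarantees that. Letters measure how well people attend where they are told, while matching leaves them to start at whichever level they favour. With 160 trials, letters could measure a passing state precisely and win. Matching has at most eight trials per level in each half, so it could reflect a lasting trait and still return a low, uncertain split-half. Equalising trial counts would not separate those possibilities, and the wrong choice could leave 300 students yielding an uninformative null.

Run both tasks twice in the same 80 people, about a week apart, and preregister selection by retest correlation, with bootstrapped intervals. Include the proportion of global free choices as a third candidate, since it is already being collected. Take the score that holds up best across sessions into the main study, even if its split-half is lower.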